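Anyone measuring pollutant uptake by clean plastic would assume that the fitted curve belongs through zero. However, uptake often begins with a rush that a single exponential cannot describe. Pinned to the origin, the curve accommodates the rush by overstating the rate of the slower phase.

A spectroscopist might just as readily reuse a one-site molecule's line width when fitting electron hopping between two sites. Hopping narrows that width, so the simulation is too broad, and the fitted rate probably rises to compensate. Both workers have frozen something doubtful and left another number to carry the error.

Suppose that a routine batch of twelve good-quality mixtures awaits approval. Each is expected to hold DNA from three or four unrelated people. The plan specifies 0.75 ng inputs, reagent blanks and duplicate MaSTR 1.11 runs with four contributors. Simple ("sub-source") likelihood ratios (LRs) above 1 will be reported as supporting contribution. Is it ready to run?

The frozen quantity here is the count, corresponding to the origin or the line width, and the genotypes adjust around it. Each three-person sample gains a poorly constrained component. Expect non-contributors' Simple LRs then to exceed 1, probably because their matches can wander between components across loci. Duplicates would repeat the false support. Unlike the other cases, this one calls for changing the output as well as testing the assumption. Amend the plan before approval:

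1. Specify the Overall LR and confirm its formula. It is labelled "sub-sub-source", but addresses contribution by averaging whole-profile LRs over positions.
2. Analyse each sample as three and as four, disclosing conclusions that differ.
3. Because the evidence is narrow, overcount known mixtures locally and test many simulated non-contributors. Overall LRs should generally lie below or near 1, with at most about 1/x reaching x.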